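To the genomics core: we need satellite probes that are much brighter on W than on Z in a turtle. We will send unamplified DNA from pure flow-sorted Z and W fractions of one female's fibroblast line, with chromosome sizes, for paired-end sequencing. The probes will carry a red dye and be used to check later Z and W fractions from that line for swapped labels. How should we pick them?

Picking probes from read counts calls for asking what else contributes to the counts, since material outside the target can flatten a real contrast or fake one. In whole-animal libraries, autosomal satellite copies do both, and a female/male ranking then needs supplementing with families chosen regardless of bias.

Your libraries contain only the sorted sex chromosomes, so there is no autosomal contribution, and the slides will carry the same chromosomes from the same line. Counts will still miss differences of position, but you are asking only for brightness.

A straightforward ranking is appropriate. We will multiply each family's read fraction by the chromosome's size, sort by the W/Z ratio, and send you the abundant tandem families at the top to label.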